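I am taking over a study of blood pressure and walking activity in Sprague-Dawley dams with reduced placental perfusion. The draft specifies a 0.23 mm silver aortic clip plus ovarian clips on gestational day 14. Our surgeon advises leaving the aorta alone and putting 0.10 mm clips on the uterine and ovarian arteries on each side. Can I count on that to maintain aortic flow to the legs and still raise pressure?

Under the draft, downstream aortic flow would plunge about 85% at placement, well past the oft-quoted 35–40%, and leg ischemia would confound my walking measurements.

Yes, the surgeon's version preserves aortic flow, and it raises blood pressure about as much as the conventional operation. It is just as hard on the uterus, however. Either way, I should expect to lose over half of each litter, with no guarantee of proteinuria or smaller fetuses. My endpoints need neither, so I will omit the aortic clip and clip all four arteries at 0.10 mm.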